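Mice used for dengue research often lack interferon receptors. An antiviral that acts on host cells can fail in them yet work in normal mouse cells, possibly because it needs interferon signalling. The drug is then blamed for the animal's deficiency.

Chick embryos can make Gag protein from inherited viral sequences. Researchers who stain Gag to locate a gene-delivery virus can therefore find patches that it never reached. In both cases, the stock's own biology shapes the readout.

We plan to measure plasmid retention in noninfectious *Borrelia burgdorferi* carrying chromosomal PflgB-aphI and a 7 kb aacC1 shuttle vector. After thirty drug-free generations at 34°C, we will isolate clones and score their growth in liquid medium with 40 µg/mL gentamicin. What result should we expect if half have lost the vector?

| Case | Overlooked trait | Misreading |
|---|---|---|
| Mouse | Missing receptors | Drug useless |
| Chick | Resident Gag | Vector present |
| *Borrelia* | Resident cassette | Plasmid retained |

As in the chick, something extra imitates the signal. If the chromosomal cassette protects as well as a plasmid-borne one, expect apparent retention well above half, possibly near 100%.

The particular fact to learn is that PflgB-aphI can raise gentamicin's minimum inhibitory concentration from about 20 to 80 µg/mL, so vector-free cells may grow at 40. Its enzyme may weakly modify gentamicin, though this is untested. Use at least 80 µg/mL, both when introducing the vector and when scoring it. Beforehand, confirm in twofold dilutions that your dose stops the aphI-only parent and spares a vector carrier, then check some scored clones by PCR.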